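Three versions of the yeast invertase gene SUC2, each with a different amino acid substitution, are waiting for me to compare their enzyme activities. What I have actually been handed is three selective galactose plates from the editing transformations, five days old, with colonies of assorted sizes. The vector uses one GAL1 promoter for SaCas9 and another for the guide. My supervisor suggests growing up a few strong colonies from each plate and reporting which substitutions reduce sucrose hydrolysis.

I should build the assay strains from small colonies and verify them before measuring any activity. With GAL1 present twice, the vector can recombine, and the strongest colonies are likely to be cells that lost the ability to edit. If I assayed those, I could measure wild-type invertase three times and report that none of the substitutions matters.

From each plate I'll restreak about ten small, uncrowded colonies, logging their sizes as I go. I don't know how sharply size separates the outcomes with our vector, so a few large ones will get genotyped too. Primers outside the donor arms will give me the chromosomal locus, and sequencing clean products will establish which clones have the substitution.

Next I'll get rid of the plasmid and compare each mutant with its parent on glucose, where invertase isn't needed. Slowness caused by editing should disappear. If it persists, I need to rule out a petite or another defect that could distort the comparison. Only confirmed, plasmid-free strains go into the sucrose assay.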